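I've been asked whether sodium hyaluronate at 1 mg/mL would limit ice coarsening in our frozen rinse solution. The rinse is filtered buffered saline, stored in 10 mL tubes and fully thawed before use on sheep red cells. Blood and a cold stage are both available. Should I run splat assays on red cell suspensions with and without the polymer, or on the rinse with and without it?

Leaving out a component gives me pause, because a stripped-down sample can lose an effect that depends on its ingredients acting together. Hyaluronate is a case of this: it can inhibit recrystallization in a sheep red cell suspension while showing nothing in saline.

For that to matter, though, cells and ice have to be present at the same time. Our rinse meets the cells only after its ice has melted. The cell-free solution is the whole of what we freeze, and adding blood could suggest a benefit that the tubes would never get.

I'll take the second route and compare rinse with and without polymer. Three independent preparations of each will do, splatted as 6 μL drops and annealed at −8 °C for 20 minutes before I size the ten largest grains per field.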